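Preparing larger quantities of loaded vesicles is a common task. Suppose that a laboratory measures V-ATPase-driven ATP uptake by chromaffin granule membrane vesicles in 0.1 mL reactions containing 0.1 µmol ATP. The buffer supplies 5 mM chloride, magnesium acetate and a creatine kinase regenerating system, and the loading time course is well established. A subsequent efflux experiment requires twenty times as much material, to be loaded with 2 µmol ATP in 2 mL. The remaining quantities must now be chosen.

The natural first attempt is to multiply every ingredient by twenty, and here that is correct. Chloride needs retuning when the concentration of ATP changes, because higher ATP moves the uptake optimum toward higher chloride. In this example, both 0.1 µmol in 0.1 mL and 2 µmol in 2 mL equal 1 mM. The optimum therefore stays where it was.

Calculate each addition as new amount = old amount × (new volume / old volume). Apply this to vesicle protein, buffer, magnesium acetate, creatine phosphate and creatine kinase, leaving chloride at 5 mM. Use the same reagents as before, since substitutes containing sulfate, phosphate or phosphoenolpyruvate would inhibit loading.

The main practical difference is that a larger volume warms and mixes more slowly. Bring it fully to assay temperature, start the reaction in the customary way, mix promptly and incubate for the established time. To verify loading, filter a 0.1 mL sample and subtract a matched bafilomycin blank. Uptake per milligram of protein should agree with the small reaction within its normal scatter.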